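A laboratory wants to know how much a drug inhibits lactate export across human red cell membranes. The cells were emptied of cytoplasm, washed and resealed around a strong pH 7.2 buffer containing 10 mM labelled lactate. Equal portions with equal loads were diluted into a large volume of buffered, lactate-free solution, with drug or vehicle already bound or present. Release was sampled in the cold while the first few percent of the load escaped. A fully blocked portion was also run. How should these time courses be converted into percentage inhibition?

Start with what drives the label out. The transporter carries a proton with each lactate ion, so a simple description of efflux is

J = P × D, where D = [H⁺]in[lactate]in − [H⁺]out[lactate]out.

Here P is the apparent permeability under the assay conditions. Dividing treated by control flux gives

Jdrug/Jvehicle = (Pdrug/Pvehicle) × (Ddrug/Dvehicle).

The flux ratio therefore equals the permeability ratio whenever the driving terms match.

In cells that keep making lactate, they often do not match. Inhibition raises internal lactate, increasing D and potentially restoring output. A small fall in internal pH can also slow production and imitate an export limit. Such cells require separate measurements of permeability, sustained flux and internal pH.

These membranes, however, enclose only the solution that was put there. With the cytoplasm gone, there is no glycolysis to raise lactate or to respond to acid. Every portion starts with the same load and pH, and external lactate is negligible. D cancels, and the usual comparison of initial rates is correct.

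1. Divide released counts by total loaded counts to obtain the fraction released at each time.
2. Fit a straight line to each time course, allowing an intercept for label already outside. Call its slope k. So little of the load has left that D is effectively constant.
3. Subtract the fully blocked slope, which represents leakage and other routes.
4. Calculate percentage inhibition as 100 × [1 − (kdrug − kblocked)/(kvehicle − kblocked)].
5. Repeat with independent membrane preparations, and report the mean and its uncertainty with the dose, temperature and lactate load.

If the corrected slope halves, transport activity has halved, and no further correction is needed. Whether that would slow glycolysis in a living culture is a separate question. Evidence on it is mixed, so test it in the cells concerned before making that claim.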